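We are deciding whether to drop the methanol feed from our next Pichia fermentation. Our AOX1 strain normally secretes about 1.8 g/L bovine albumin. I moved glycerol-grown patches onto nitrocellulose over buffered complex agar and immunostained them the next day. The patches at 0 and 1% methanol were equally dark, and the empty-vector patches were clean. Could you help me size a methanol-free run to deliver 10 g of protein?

Keep the feed in your plan until you have a liquid titer without it. A gram-per-liter secretor can stain fully on these plates with no added methanol, even if its output is only a small fraction of the induced level. Partial derepression after glycerol, prolonged capture and a saturating stain are the likely causes, although that explanation is untested. Your clean empty vector supports the signal being albumin, but says nothing about the amount.

Grow cultures in your intended production medium, match their densities, and incubate them with and without methanol, keeping the two sets apart to exclude vapor. Harvest them together. Run twofold serial dilutions of the supernatants on one Western blot with albumin standards, and use only bands that fade with dilution. Multiply each estimated concentration by its dilution factor.

The required supernatant volume in liters is 10 divided by the product of the methanol-free titer in g/L and your fractional purification recovery. If that volume is practical, confirm the titer in a small fermenter with the intended carbon feed, which may itself repress AOX1.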